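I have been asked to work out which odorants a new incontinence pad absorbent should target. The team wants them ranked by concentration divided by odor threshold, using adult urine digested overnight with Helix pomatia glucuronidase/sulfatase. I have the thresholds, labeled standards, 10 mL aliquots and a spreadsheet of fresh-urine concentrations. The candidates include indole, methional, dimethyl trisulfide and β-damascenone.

First I must size each spike for the digest: fresh concentration × 10 mL × expected rise. Judging by structure, I would leave methional, trisulfide and damascenone unchanged, yet they can climb roughly ten-, fifteen- and thirtyfold. My ranking would then rest on extrapolated concentrations. I will start with those multipliers, and about 600 for indole, spiking after incubation. They are only loosely established, so I will try several urines, tune toward 1:1 and rerun anything outside 1:5 to 5:1 before dividing by thresholds.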